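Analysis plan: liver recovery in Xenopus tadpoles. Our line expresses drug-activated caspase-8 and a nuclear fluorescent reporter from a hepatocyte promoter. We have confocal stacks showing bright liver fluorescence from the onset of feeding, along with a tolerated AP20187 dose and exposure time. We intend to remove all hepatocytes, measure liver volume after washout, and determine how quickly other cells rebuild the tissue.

Treatment age will be set by the fall in developmental proliferation. We will give untreated tadpoles 48-hour EdU labels at successive stages and locate the drop in the labeled hepatocyte fraction. Brightness is a poor guide, because a rapidly growing liver may contain immature cells that activate the transgene only after washout. Even a few percent of the tissue could expand and mask replacement from progenitors.

This rule comes from zebrafish acinar cells and needs testing in liver, so we will pilot ablations before and after the drop. Samples will be taken 0, 2, 4, 6 and 8 days after washout, each following 48 hours of EdU. The remaining fraction will be treated volume divided by age-matched control volume.

Completeness will be judged at days 2–4, since clearance continues after washout and later regrowth can hide differences. We will require virtually no reporter-positive nuclei, almost no reporter-positive cells carrying EdU, and reduced hepatocyte transcripts by qPCR. If dividing hepatocytes are common, we will start later. Assigning a source to the new cells will require lineage tracing.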